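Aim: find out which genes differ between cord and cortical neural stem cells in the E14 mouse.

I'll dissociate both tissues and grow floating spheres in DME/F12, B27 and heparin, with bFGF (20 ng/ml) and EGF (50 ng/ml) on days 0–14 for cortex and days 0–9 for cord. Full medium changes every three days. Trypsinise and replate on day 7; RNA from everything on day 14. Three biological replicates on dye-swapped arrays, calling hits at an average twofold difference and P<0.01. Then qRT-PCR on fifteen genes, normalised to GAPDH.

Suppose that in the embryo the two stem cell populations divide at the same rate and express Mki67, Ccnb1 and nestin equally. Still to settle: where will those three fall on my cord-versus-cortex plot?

Let's draw the two timelines first. Cortex has bFGF and EGF right up to harvest. Cord loses them at day 9, and our full medium changes remove what is left, so its RNA comes from cells that have gone about five days without added mitogen.

Now, what does the sphere method rely on? It was developed on forebrain cells kept continuously in growth factor, and we can treat spheres as progenitor-rich only because that signal keeps them cycling and undifferentiated. Withdrawal is a standard way to make them differentiate. Our cortical cultures meet that condition at harvest, but our cord cultures don't.

Could the cord spheres sustain themselves? Cell contact and their own secreted factors may preserve some progenitors, but they would have to replace nearly all the effect of the added mitogens, and B27 and heparin won't do that. Five days is ample for widespread cell cycle exit, and Mki67 and Ccnb1 transcripts fall quickly afterwards. Nestin should fall less, since it lingers in immature astrocytes. Dye swaps and GAPDH-normalised PCR would simply confirm these differences, because they really are in the RNA.

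So we should expect all three off the diagonal, lower in cord. As a rough estimate, Mki67 and Ccnb1 will be down severalfold or more and called as hits, with nestin down more modestly, probably alongside increased Gfap. That would reflect our feeding schedule despite equal expression in the embryo. To compare regions, we should keep both factors on both cultures through day 14 and harvest at the same interval after feeding.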